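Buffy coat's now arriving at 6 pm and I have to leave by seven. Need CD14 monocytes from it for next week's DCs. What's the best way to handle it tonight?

I'd leave it unopened overnight and isolate first thing tomorrow. An hour isn't enough for a gradient, washes and selection, and next-day buffy coats usually make good DCs, with somewhat lower yield and more granulocytes.

- Tonight, keep the bag flat at about 20 to 22°C, rocking gently if possible. Avoid the fridge, which encourages clumping and worsens the separation, and the incubator. Check the collection time, as processing within about 24 hours is ideal.
- Tomorrow, dilute two- to threefold in room-temperature PBS with 2 mM EDTA, layer over Ficoll and spin at 400 g for 30 to 35 minutes with the brake off.
- Wash once at 300 g, then twice at 200 g for 10 minutes to remove platelets, which stick to monocytes. Do the CD14 selection cold, and check purity and viability, aiming for over 90%.
- Plate at about 1 million cells/ml with 50 ng/ml each of GM-CSF and IL-4, feeding on day three, for DCs on day five or six. If that's too early, freeze the monocytes in 90% FCS with 10% DMSO, allowing for some loss on thawing.

If the blood was drawn yesterday, it's worth asking a colleague to isolate and freeze the PBMCs tonight for selection later. Failing that, go ahead tomorrow and add CD15 or CD66b to your purity stain to catch granulocytes.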